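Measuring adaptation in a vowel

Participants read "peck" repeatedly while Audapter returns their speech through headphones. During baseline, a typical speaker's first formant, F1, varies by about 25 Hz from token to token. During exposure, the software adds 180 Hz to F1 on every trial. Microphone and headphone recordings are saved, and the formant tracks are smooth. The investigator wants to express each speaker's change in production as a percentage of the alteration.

Use the programmed shift as the denominator. Average produced F1 over the same vowel window in every trial, then calculate for each speaker:

Compensation (%) = 100 × (baseline mean F1 − late exposure mean F1) / 180 Hz.

A positive value means that the speaker opposed the alteration. Remove mistracked tokens and spot-check the headphone audio, as you would in any feedback experiment.

A programmed value does become misleading when the software is asked to pull each token toward the speaker's median. Natural deviations are already small, so errors in formant estimation and filtering can make up most of what is left. A setting meant to remove all deviation may leave about half, and such experiments need their gain chosen from re-measured output.

Here, however, every token receives the same 180 Hz increase, roughly seven times its natural variation. Nothing depends on cancelling small deviations, and ordinary processing errors are minor beside the requested change. There is no reason to discount the shift. Report mean compensation across speakers with its confidence interval.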